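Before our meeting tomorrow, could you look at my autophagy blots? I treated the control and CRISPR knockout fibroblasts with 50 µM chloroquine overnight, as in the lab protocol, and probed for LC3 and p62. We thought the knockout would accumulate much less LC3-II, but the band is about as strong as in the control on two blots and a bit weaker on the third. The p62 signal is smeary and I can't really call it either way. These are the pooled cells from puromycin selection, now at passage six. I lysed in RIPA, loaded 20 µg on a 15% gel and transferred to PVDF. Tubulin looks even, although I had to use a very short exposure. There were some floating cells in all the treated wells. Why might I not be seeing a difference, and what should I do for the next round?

Most likely your pool still contains cells with working protein, since puromycin doesn't guarantee a knockout. Blot your existing lysates for the target and sequence the cut site. If much remains, isolate clones or try another guide.

Overnight chloroquine could also hide a difference by saturating the signal and driving LC3 lipidation on endolysosomes, which bypasses ULK1, FIP200 and ATG13. The floaters suggest toxicity too. Next time, compare fed cells with two hours in EBSS, each with and without 100 nM bafilomycin A1. If a verified knockout still responds, check the expectation: losing ATG5 or ATG7 abolishes LC3-II, but many other knockouts don't.

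For p62, lyse in hot 2% SDS to dissolve aggregates and use a 10% gel. Your tubulin may be saturated, so normalise to total protein.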